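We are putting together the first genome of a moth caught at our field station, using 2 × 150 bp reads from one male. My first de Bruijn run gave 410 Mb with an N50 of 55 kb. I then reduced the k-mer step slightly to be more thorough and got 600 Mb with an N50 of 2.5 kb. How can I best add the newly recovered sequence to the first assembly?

Hold off on merging, because most of that gain is probably sequence you already have. In a heterozygous diploid, a minor setting change can break an assembly into redundant allelic fragments while dropping some real regions. Merging would import the redundancy.

Start with a k-mer histogram of the reads to learn the moth's haploid size and heterozygosity. Next, and most importantly, align the reads against each version separately. After duplicate removal and variant calling, calculate depth and SNPs per assembled base. If the 600 Mb version exceeds the predicted size, with thinner coverage and too little heterozygosity, its reads are being shared among copies of the same loci.

See how much each version loses when the minimum length rises from 200 bp to 1 kb. A large loss supports that diagnosis, although the filtered remainder is still damaged.

Try the steps adjacent to your original value and choose a contiguous result that matches the histogram. Even there, check genes you care about, since unusually deep, SNP-rich stretches suggest collapsed paralogs.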